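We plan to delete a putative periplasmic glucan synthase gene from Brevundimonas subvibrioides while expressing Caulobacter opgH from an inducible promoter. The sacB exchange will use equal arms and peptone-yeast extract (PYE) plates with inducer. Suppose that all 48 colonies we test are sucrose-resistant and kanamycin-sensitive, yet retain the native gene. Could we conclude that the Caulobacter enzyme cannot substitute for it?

Broken sacB is the usual suspect, but kanamycin sensitivity would show that the plasmid had left. The weakness is that you would be treating failure to make a strain as proof that it cannot live. Transformation and selection can eliminate cells with altered defences that would manage steady growth perfectly well.

Glucans protect the envelope at low osmolarity, which is what PYE provides. Your new deletants might be lost there, leading you to reject an enzyme that substitutes adequately.

Even in Caulobacter crescentus, covered by its own opgH, construction can fail in PYE, probably because the medium is so dilute. That depletion strain should be built in M2G minimal medium with inducer, after which it grows normally in induced PYE. I can only suspect the same of your species. Before concluding anything or screening further, repeat every liquid and plate step with inducer in M2G, provided that your parent grows on it, and genotype about 24 colonies.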